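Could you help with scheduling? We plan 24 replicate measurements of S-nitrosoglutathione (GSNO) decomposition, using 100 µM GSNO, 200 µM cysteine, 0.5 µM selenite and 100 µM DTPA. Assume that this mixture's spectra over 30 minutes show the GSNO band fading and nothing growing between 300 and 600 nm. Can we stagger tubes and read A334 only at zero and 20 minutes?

Trace copper is the usual worry with GSNO replicates, but your DTPA chelates it. A subtler issue is that an endpoint credits all absorbance to one compound, so any other absorber inflates it. Bacterial spores lacking dipicolinic acid can seem to contain plenty for that reason.

Here, that would require a coloured product. With thiol and about 10 µM selenite or more, such products can lift A334 after GSNO has gone, and extent must be taken from the time-course minimum. But your mixture's spectra show nothing accumulating through 30 minutes, which covers your reading.

Go ahead with endpoints. Run two batches of twelve, starting tubes a minute apart, read each at its own 20 minutes, and calculate (initial − final)/initial.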